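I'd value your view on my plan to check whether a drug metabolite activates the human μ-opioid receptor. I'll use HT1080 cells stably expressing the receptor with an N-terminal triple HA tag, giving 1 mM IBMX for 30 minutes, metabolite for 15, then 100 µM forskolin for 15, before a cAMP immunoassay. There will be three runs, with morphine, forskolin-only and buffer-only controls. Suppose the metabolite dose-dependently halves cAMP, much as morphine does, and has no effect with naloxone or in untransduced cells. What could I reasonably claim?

The triple HA tag catches my eye first, because it sits on the extracellular N-terminus and could conceivably alter surface delivery or ligand binding. But a disabled receptor would lose responses, and morphine works in these very cells, so enough receptor reaches the surface, binds ligand and couples to Gi. For the tag to mislead you, it would have to create agonism for the metabolite, which is implausible when the opioid pocket lies within the transmembrane bundle. I'm comfortable with it.

The remaining results fit together. With IBMX blocking cAMP breakdown, a dose-dependent fall in forskolin-stimulated cAMP points to inhibition of adenylyl cyclase. Naloxone block and the lack of effect in untransduced cells tie that to the introduced receptor, and argue against toxicity or assay interference.

So you can reasonably claim that the metabolite is an agonist at the human μ-opioid receptor, inhibiting cAMP accumulation about as much as morphine in this cell system. Report its EC50 and maximal inhibition alongside morphine's across the three runs.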